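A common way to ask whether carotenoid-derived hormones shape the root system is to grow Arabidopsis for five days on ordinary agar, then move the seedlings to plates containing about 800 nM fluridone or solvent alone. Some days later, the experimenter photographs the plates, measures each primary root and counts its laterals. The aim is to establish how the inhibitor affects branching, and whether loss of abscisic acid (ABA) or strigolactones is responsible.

Score the root that existed at transfer separately from the root grown afterwards. Fluridone increases lateral number on the former and sharply reduces it on the latter. These changes can cancel in a total count, while counting only new growth misses the induction. Whole-root density mixes both with reduced elongation.

Timing matters too. Root auxin rises during the first day, apparently driving the extra branching, but the auxin response at the tip falls below normal by about day six. A late endpoint blends early auxin excess with later carotenoid deficiency.

1. Mark every root tip at transfer and photograph daily. On unmarked plates, estimate the boundary from root length at transfer.
2. At three to four days, count emerged laterals above and below the mark. Compare each zone with its counterpart in solvent controls, reporting counts and lengths. Extra laterals above the mark cannot result from dividing by a shorter root. Stage primordia if you must distinguish initiation from faster emergence.
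3. For overall density, divide emerged laterals by the distance from the root–shoot junction to the youngest emerged lateral.
4. Add back ABA or the strigolactone analogue GR24, and treat mutants of both pathways with fluridone. Expect no restored elongation and a wild-type response in the mutants, which argues against either hormone being the main cause.
5. Measure auxin within the first day, in roots alone, because shoots do not share the rise. Auxin mutants also help, although their resistance is established mainly for elongation.
6. Confirm that a second phytoene desaturase inhibitor reproduces the response, or that a resistant enzyme variant suppresses it.
7. Try adding about 20 µM retinal, which can reverse both branching changes. Score elongation rescue by day two, before it fades. Retinal depletion and its control of auxin breakdown remain unproven.

Confirm these timings on your own plates. The analysis does not apply to seedlings germinated on fluridone.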